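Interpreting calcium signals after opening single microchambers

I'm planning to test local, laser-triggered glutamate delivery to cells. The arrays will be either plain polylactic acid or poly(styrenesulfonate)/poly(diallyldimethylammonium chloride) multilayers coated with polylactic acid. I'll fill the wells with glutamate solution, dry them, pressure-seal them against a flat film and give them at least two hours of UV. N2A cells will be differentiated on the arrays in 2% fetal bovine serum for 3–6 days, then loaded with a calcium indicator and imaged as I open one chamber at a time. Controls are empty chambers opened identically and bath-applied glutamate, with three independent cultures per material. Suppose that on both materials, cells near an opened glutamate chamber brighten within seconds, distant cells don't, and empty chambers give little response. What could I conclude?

You could conclude that both materials retain their glutamate payload through days of culture and release it on demand, evoking a local calcium response in nearby cells.

The weak response to empty chambers argues against the laser or rupture being the cause, while the quiet distant cells show that delivery is spatially confined. Bath glutamate provides the reference for responsiveness. Could days on the polymer, or slow seepage, have poisoned the cells? Polylactic acid is well tolerated, and tiny payloads leaking into the medium would be enormously diluted. Cells that hold their dye and respond promptly and selectively are also evidently functional, so toxicity would not explain this pattern.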